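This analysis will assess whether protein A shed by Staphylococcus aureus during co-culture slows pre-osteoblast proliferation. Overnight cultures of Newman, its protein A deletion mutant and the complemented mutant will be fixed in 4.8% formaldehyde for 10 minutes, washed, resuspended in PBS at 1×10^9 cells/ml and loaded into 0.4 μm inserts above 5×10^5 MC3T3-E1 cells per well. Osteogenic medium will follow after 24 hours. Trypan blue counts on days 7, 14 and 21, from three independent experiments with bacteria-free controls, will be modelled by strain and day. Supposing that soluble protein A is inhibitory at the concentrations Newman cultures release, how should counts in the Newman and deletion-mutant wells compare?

Let's follow protein A from the bacterium to the pre-osteoblast. A 0.4 μm membrane holds the bacteria back, so only released material reaches the cells. Living Newman supplies soluble protein A by making it continuously and releasing some as the wall is remodelled during growth and division.

Now we look at what goes into the insert. Formaldehyde kills the bacteria, stops synthesis, largely inactivates the wall hydrolases and cross-links surface proteins in place. Washing then discards the protein A already released into the overnight broth. We are left with plenty of protein A, but it is anchored to dead cells on the wrong side of the membrane.

Could enough leak out anyway? The suspension is dense, a ten-minute fixation won't cross-link everything, and three weeks allows some slow leaching. But that finite, chemically modified pool would have to match the output of a growing culture, stay active and withstand dilution at medium changes. We should expect it to fall well short. Any bacteria surviving fixation would announce themselves through overgrowth, spoiling the culture.

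We also start with 5×10^5 cells, which is near or at confluence even in a six-well plate. That leaves little proliferation to inhibit by day 7, making a trace effect still harder to see.

So we expect about the same counts in Newman and deletion-mutant wells on all three days, with the complemented strain alike and all probably close to the bacteria-free controls. That would happen even though soluble protein A is inhibitory, because this arrangement barely delivers any. To test the idea, we should treat sparsely seeded cells with sterile-filtered supernatants from live cultures of the three strains, diluted to limit toxicity, and measure the protein A they contain. Adding purified protein A back to the mutant supernatant at the Newman concentration would establish whether it causes any slowing.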